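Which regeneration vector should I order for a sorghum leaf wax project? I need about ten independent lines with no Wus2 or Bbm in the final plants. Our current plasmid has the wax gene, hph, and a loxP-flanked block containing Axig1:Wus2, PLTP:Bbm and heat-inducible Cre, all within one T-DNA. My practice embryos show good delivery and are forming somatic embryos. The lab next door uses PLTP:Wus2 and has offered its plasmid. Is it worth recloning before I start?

**Best answer:** Keep your current plasmid.

The Wus2 promoter becomes a problem when the trait and the morphogenes arrive in separate Agrobacterium cultures. In that arrangement, cells with only the trait must be stimulated by WUS protein from surrounding cells. The weak Axig1 promoter can then yield nothing, and a strong one such as PLTP is the right choice.

Your wax gene and morphogenes share one T-DNA. The cell you want to regenerate makes its own WUS, and Axig1 is adequate for that job. You get morphogene-free plants by excision afterwards, so recloning would address a need you do not have.

Infect and co-cultivate as usual, let somatic embryos form, and induce Cre with your normal heat treatment before regenerating shoots under selection. Test each plant by PCR for the wax gene, hph, Wus2 and Bbm, and confirm the excision junction. Discard escapes and plants that retain the block. Distinguish plants from the same embryo by their T-DNA junctions, then use your first batch's rate of independent, excised events to size the remaining work.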